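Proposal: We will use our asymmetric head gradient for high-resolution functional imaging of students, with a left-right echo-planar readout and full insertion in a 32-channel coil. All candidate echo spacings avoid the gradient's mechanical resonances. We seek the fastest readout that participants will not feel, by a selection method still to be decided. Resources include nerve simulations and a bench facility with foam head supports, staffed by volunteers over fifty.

Review: Resonance damage would be the usual objection, but the candidate spacings exclude it. My concern is optimizing right up to a boundary that might be located using other people in another setup. Optimization spends all the apparent headroom, so any optimism in the boundary passes straight into the protocol.

The bench volunteers are decades older than the students, and their unimaged heads would probably sit footward of the scanning position. A readout chosen there could cause facial twinges, contaminating the task responses or forcing a change midway through the study.

The proposal should state that the face-stimulating left-right axis can have a far lower threshold in the scanner than either resource indicates, even if the other axes transfer reasonably. It is unusually dependent on age and position, with about 20 mT/m added per centimeter footward on evidence from a single coil.

Please budget a scanner pilot of 20–30 students in the 32-channel coil at full insertion. Verify glabella offset on localizer images, and find first sensation at each candidate rise time. Choose the readout from the low end of the fitted distribution, since half would feel the median.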